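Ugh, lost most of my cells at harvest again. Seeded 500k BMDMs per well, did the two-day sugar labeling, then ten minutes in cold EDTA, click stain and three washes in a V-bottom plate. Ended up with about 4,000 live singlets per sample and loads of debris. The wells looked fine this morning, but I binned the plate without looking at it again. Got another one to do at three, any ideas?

Most likely they stayed on the plate, since ten minutes in cold EDTA often won't lift BMDMs. For three o'clock:

1. Check the wells first and save the medium. Many floaters in labeled wells alone would suggest sugar toxicity, so lower the dose next time.

2. Rinse twice with calcium- and magnesium-free PBS, then give them Accutase for 15 to 20 minutes at 37°C. Otherwise, use 5 to 10 mM EDTA on ice for 20 to 30 minutes.

3. Pipette gently, collect into medium with serum, and look at the wells again. Use a cell lifter on whatever remains.

4. Spin at 400 to 500 g for five minutes, washing in cold PBS with 1% BSA and 2 mM EDTA. Pipette off the supernatant, leaving about 20 µL.

5. If your click uses copper, that could explain the debris. Use a DBCO dye for an azide sugar, or apply fixable viability dye and fix before clicking. Keep EDTA out of copper reactions.

Try one well first, and count after lifting, clicking and washing to locate the loss. If lifting is still poor, pool replicate wells. At the cytometer, run most of the volume and check that these large cells aren't off scale on scatter. Next time, seed on non-tissue-culture-treated plastic, which releases them much more easily.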